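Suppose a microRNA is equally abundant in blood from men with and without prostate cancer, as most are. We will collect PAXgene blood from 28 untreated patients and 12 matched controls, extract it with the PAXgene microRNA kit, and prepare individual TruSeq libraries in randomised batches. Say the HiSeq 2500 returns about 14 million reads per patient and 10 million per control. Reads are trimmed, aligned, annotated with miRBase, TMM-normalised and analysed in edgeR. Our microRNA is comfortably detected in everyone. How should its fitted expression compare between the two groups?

Let's start with what we count: our microRNA's share of the sequenced small RNA, multiplied by library depth. With no biological difference, patients should give about 1.4 times the raw reads of controls. edgeR includes effective library size in its model, so that factor drops out. Because our microRNA is comfortably detected, the shallower controls pose no dropout problem.

Could something else shift its share? PAXgene lyses whole blood, so red-cell microRNAs such as miR-486-5p can take up much of a library, and a group difference in those would push everything else the other way. TMM trims extreme ratios and scales on the remaining majority. To defeat it, we would need a broad, one-sided shift across many microRNAs, whereas here most are unchanged.

TruSeq ligation also favours some sequences, but we are comparing the same sequence between men, so that bias largely cancels. Randomised batches keep preparation differences from tracking diagnosis.

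We should therefore see essentially equal fitted expression, with a fold change near 1 and a log2 fold change near zero, give or take sampling noise. We expect no significant difference, and the unequal depths and group sizes affect only the precision of the estimate.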